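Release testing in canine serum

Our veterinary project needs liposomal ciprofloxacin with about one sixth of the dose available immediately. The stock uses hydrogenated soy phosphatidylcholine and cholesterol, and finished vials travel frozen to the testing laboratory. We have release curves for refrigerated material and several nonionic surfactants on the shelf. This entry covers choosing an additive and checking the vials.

1. Start with polysorbate 20, keeping Brij 30 as an alternative. Performance in the refrigerator cannot guide this choice, because even closely related polysorbate 80 can clump the lipid on freezing with sucrose present.
2. Dilute to 12.5 mg/mL drug with 90 mg/mL sucrose, about 4:1 sugar to lipid by weight. Halving the sugar invites clouding.
3. Pilot 0.05%, 0.1% and 0.2% polysorbate 20. The middle level should approach your target, but supporting data are sparse. Include unfrozen and surfactant-free frozen controls to distinguish the two treatments.
4. Equilibrate for thirty minutes and freeze 1 mL portions in liquid nitrogen.
5. Thaw at room temperature and vortex. Inspect now and after thirty minutes, discarding anything with sediment or increasing haze.
6. Select the concentration from free drug measured promptly after thawing, since freeze-thaw causes most leakage.
7. Measure percent free drug, R, at zero and thirty minutes in serum, and report 100 × (R30 − R0)/(100 − R0). Surfactant mainly sets the burst, while internal crystallization roughly halves subsequent release. Confirm that slowdown in canine serum against your unfrozen control.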